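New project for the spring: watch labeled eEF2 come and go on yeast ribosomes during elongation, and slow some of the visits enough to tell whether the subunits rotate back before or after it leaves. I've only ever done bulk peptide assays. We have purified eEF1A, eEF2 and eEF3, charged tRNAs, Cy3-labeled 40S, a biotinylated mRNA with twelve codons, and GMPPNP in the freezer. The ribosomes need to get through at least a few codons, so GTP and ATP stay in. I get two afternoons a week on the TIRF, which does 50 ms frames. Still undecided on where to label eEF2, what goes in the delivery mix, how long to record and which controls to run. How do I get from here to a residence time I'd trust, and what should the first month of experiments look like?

Measure residence in GTP and ATP first, then slow a minority of visits. You also need a rotation signal, which Cy3-40S alone won't give you. Start preparing acceptor-labeled 60S now, using a published pair compatible with your 40S site. Ordering the two events directly will take a third color on eEF2, so check your optics.

I'd put a ybbR tag on the eEF2 C terminus, away from domain IV, express it in yeast to retain diphthamide, and confirm activity in your peptide assay. Use Cy5 for the initial residence measurements.

Tether preassembled 80S complexes, using initiation factors or a CrPV IRES message. Deliver about 10 to 20 nM eEF2, 100 nM ternary complexes, 100 to 200 nM eEF3, and 1 mM each of GTP and ATP, with an oxygen scavenger and Trolox. Record for five minutes at 50 ms, starting before delivery. Normal visits may last only a few frames.

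For slowing, try GMPPNP:GTP ratios of 1:9, 1:3 and 1:1, keeping their total at 1 mM and magnesium constant. Higher ratios should make long visits more common and may also lengthen them. Bacterial EF-G appears to escape by swapping analog for GTP while still bound, so rebinding analog prolongs the stall. Your titration will test whether eEF2 behaves similarly. Choose the ratio that gives the most complete, isolated long visits per movie. GMPPNP also stalls eEF1A, so preform ternary complexes with GTP. If elongation still suffers, titrate sordarin, which targets eEF2. Either may change the order of events, so compare with uninhibited visits.

Spend week one on tethering and surface controls without ribosomes, week two on GTP alone, week three on the titration, and week four on repeats, assuming your labeled eEF2 is ready. Measure bleaching with immobilized eEF2, aiming for a dye lifetime about ten times your slowest residence time, and repeat one condition at half the laser power. Rotation experiments can follow in month two.

Fit short and long visits with a mixture model, allowing for missed events under two frames, and subtract the bleaching rate from each departure rate. Fit the slow lifetime and slow fraction separately at each ratio. I'd trust a lifetime from a few hundred events over three days that holds across laser powers, reported with its GMPPNP:GTP ratio.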